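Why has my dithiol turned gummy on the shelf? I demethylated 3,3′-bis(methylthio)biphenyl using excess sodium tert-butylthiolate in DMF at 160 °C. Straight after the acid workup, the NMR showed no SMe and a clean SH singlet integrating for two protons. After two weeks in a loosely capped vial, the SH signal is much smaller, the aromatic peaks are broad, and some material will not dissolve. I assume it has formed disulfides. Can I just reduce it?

Air oxidation to disulfide oligomers is the sensible explanation, so go ahead. Missing SH signals can mislead when the starting biaryl has its methylthio groups at 2 and 2′, because hot thiolate can remove one sulfur and leave a dibenzothiophene. Your 3,3′ isomer has no sulfur next to the biaryl bond and cannot close that way. Stir the material with excess sodium borohydride in THF and ethanol under nitrogen, acidify cautiously because hydrogen evolves, and extract with degassed solvent. Check that the SH integral recovers, then store it cold under inert gas.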